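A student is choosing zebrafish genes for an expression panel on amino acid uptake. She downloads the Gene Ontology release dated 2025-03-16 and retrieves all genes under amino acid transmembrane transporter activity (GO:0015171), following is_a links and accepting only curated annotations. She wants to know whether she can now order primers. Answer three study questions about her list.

**Which genes might not belong?** Glutamate-gated channels may appear, because this release wrongly places their term, GO:0004970, beneath her root. They conduct inorganic ions when glutamate binds.

**Would stricter evidence codes solve this?** They would not. The genes are correctly annotated, and the mistake lies in a link between terms.

**What should she do before ordering?** She should read each contributing term's definition, asking whether an amino acid crosses the membrane. She should then discard misplaced terms with their descendants and retrieve genes annotated directly to those left.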